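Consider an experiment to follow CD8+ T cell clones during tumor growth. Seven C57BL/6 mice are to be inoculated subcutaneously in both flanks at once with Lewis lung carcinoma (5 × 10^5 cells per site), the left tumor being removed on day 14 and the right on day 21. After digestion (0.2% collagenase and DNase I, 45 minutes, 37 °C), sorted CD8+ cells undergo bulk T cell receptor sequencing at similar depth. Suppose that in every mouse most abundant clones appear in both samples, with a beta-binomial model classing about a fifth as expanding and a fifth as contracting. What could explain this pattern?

Your samples differ in site as well as time, so the tumors might simply have recruited different proportions of each clone. To explain changes in two fifths of clones, though, that variation would need to be large and widespread. These tumors come from the same cell line, start together and draw on one circulating T cell pool. Abundant clones should therefore have similar frequencies on both sides, consistent with the extensive sharing. Local chance matters more for rare clones, and a same-day bilateral harvest would quantify that background.

Digestion and sorting biases should largely cancel. Similar read depth does not guarantee similar cell input, but the beta-binomial model allows for extra sampling variation, and yields would have to be very low to disturb abundant clones this much. Surgery could also perturb the response, although brief systemic inflammation is unlikely to dominate clone-specific changes in both directions.

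The likeliest explanation is real clonal remodeling between days 14 and 21 within a shared antitumor response. Some clones gain through proliferation or continued recruitment from lymph nodes, while others lose ground through exhaustion, death or reduced supply. Because these are frequencies, contraction means a smaller share of the infiltrate and need not mean fewer cells.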